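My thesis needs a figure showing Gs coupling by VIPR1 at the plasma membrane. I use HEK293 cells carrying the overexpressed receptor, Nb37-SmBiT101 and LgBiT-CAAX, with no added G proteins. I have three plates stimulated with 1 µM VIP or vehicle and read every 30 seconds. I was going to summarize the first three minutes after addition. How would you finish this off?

Rerun the experiment after 30 minutes at 37°C in 1 µM YM-254890, keeping this Gq/11 inhibitor in the wells throughout. VIPR1 also activates Gq/11 at the surface, and Nb37 reports that as a quick, short-lived signal, so your early window is especially likely to exaggerate Gs. Give the other half of the suspension 0.1% DMSO. For each half, calculate mean(L/L₀, VIP) − mean(L/L₀, vehicle), where L/L₀ is luminescence over the well's mean baseline. Plot the inhibitor result as Gs. DMSO minus inhibitor only approximates Gq/11, since the pathways may interact.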